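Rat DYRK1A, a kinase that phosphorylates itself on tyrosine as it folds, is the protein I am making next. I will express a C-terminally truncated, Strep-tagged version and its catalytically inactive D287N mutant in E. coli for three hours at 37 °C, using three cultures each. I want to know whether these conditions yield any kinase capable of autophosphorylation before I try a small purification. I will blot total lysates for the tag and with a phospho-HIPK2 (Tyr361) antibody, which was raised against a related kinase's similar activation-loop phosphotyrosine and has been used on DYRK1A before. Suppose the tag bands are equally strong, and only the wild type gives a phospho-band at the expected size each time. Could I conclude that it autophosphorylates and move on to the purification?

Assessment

Where could a phosphate on this protein come from, other than DYRK1A itself? E. coli has a few tyrosine kinases, such as Wzc and Etk, but they are unrelated enzymes devoted mainly to polysaccharide export. They would also be present in both sets of cultures. The D287N mutant keeps the activation-loop tyrosine, so a host enzyme should have much the same target in each. A signal that disappears with the catalytic aspartate points to the kinase's own activity.

Could the antibody be seeing something else in the lysate? Every bacterial protein goes onto the gel, but a cross-reacting one should appear in the mutant lanes too. Binding to unphosphorylated DYRK1A would likewise give bands in both, since the tag signals are equal. The antibody's origin against HIPK2 therefore does not trouble me, because the activation loops are similar and the mutant tests the relevant specificity.

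What about protein that ends up in inclusion bodies at 37 °C? Total lysate includes it, so a strong tag band does not measure soluble yield. However, autophosphorylation requires a working catalytic site, which means at least some molecules must have folded far enough to transfer phosphate. The question is whether any capable kinase is made, and that holds even if others aggregate. How much can be recovered is exactly what a small purification will reveal.

Might phosphate be lost during lysis, or the mutant be lost through degradation? Dephosphorylation would weaken a positive signal, and I see no reason for it to erase only the mutant's signal in three separate cultures. Selective degradation or poor transfer would show up as a weaker tag band at that size. Neither explains the proposed pattern, and no claim is being made about the fraction phosphorylated.

Yes, with that result I would be confident that the wild-type construct autophosphorylates under these expression conditions. Go ahead with the small purification as planned.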